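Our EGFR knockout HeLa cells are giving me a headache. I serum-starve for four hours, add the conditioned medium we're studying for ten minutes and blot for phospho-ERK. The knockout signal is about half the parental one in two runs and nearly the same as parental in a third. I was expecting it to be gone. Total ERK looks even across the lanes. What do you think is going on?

My best bet is that the medium contains something that activates ERK without EGFR. Conditioned medium is a mixture, and FGFs, HGF, LPA or leftover serum could all do it. A partial drop is therefore a reasonable result, though with one run in three showing little difference, I wouldn't trust its size yet.

These are the possibilities, likeliest first:

1. Other receptors supply the remaining signal, and their contribution varies between batches of medium. Check whether the odd run used a different batch, then pool one collection, serum-free if possible, and freeze single-use aliquots.

2. Background or blot saturation is hiding the difference. Four hours of starvation can leave appreciable phospho-ERK, and even total ERK doesn't rule out a saturated phospho signal. Starve overnight, match confluence, use prewarmed medium and lyse on ice with phosphatase inhibitors. Include a half-loaded parental lane to check linearity.

3. The knockout retains some EGFR, particularly if it is a pool or carries an in-frame allele. If so, sequence the target site and reclone or use an independent clone.

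One experiment should separate these. Give both lines no addition, unconditioned medium handled identically, EGF at 20 ng/mL, conditioned medium, and conditioned medium with 1 µM erlotinib after an hour of pretreatment. Keep DMSO matched, harvest at ten minutes, and blot for phospho-ERK, total ERK and EGFR.

If the knockout ignores EGF but responds to conditioned medium despite erlotinib, your cells are fine and the remaining activity is EGFR-independent. Erlotinib should then bring the parental response down to about the knockout level. A knockout response to EGF points to residual receptor, while a response to unconditioned medium implicates serum or handling.

If it is EGFR-independent, try FGFR and MET inhibitors next. Should the size of the effect keep wandering, dilute the medium and sample at 5, 10 and 30 minutes, since a strong stimulus can max out ERK and mask EGFR's contribution.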